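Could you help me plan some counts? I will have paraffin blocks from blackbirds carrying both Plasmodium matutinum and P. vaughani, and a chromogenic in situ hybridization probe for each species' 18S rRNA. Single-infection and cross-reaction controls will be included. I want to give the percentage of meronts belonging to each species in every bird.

Add a genus probe. In such birds, two specific probes can together miss meronts that it labels, distorting percentages based on their sum. Whether sensitivity or absent targets are responsible is unsettled.

Hybridize four consecutive sections per specimen together: genus, matutinum, vaughani, genus. Count several matching, meront-rich regions for species counts A and B and genus mean G. If A + B matches G, use A/(A + B). For a consistent deficit beyond the genus sections' scatter, try bounds first, though they are unproven in tissue and assume specific probes and essentially complete genus detection. Report 1 − (A + B)/G as unassigned and matutinum's share as A/G to 1 − B/G.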